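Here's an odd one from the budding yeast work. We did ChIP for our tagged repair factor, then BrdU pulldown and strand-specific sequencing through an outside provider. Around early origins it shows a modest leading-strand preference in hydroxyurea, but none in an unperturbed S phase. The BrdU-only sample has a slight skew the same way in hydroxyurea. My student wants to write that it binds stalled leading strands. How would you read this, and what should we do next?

I wouldn't write that yet. The BrdU-only sample skews the same way, so the likeliest explanation is that your ChIP inherits a bias already present in the nascent DNA. Unequal synthesis of the two strands in hydroxyurea could produce that with no binding preference at all.

Start with the data you have. For each early origin, subtract the matched BrdU-only log Watson/Crick ratio from the ChIP-BrdU ratio, keeping replicates separate and staying within the labelled region. Ask the provider which read reports the original strand, since some single-stranded library methods reverse it. If nothing survives subtraction, you have no evidence of strand preference.

If a reproducible bias remains, repeat with three replicates, an untagged strain, and tagged Pol2 as a leading-strand reference. Save some ChIP material for strand-specific sequencing without BrdU pulldown, because a repair factor may bind exposed template that the nascent-strand readout misses. I'd also try MMS, to see whether the effect extends beyond nucleotide depletion. Check enrichment at forks in the unperturbed sample too, as weak recruitment could hide a preference there.

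For now, your student can write that a modest leading-strand bias was seen in hydroxyurea, with a skew in the same direction in total nascent DNA. Even if it holds, I'd say "at hydroxyurea-stressed forks", since these keep moving slowly.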